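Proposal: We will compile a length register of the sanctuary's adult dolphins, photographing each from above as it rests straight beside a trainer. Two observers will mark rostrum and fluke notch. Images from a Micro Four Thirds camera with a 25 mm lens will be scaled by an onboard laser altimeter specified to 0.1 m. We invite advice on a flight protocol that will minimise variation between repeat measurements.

Review: The scale of every image rests on one distance, whose size the applicants are free to choose. An uncertainty of fixed size is a large share of a short distance and a small share of a long one, and anything calculated in proportion inherits that share.

Here the distance is flight height. A pilot left without instructions will tend to descend for detail, scattering the lengths in both directions. The two observers would not reveal this, since both would use the same altimeter reading, and their agreement could be mistaken for precision.

The protocol should not be built on the 0.1 m specification. Effective height error is probably 0.3–0.4 m once tilt and faulty readings over water are included, enough to dominate pixel and posture errors in straight animals. With this lens, lengths from 40–50 m are about two to three times more precise than those from 16 m, with similar mean accuracy. I recommend starting at 45 m, with a calibrated lens and a tilt-corrected, smoothed height log. The applicants should then check bias and spread on a floating target of known length, using separate hovers, and confirm that the dolphins' fluke notches remain visible.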